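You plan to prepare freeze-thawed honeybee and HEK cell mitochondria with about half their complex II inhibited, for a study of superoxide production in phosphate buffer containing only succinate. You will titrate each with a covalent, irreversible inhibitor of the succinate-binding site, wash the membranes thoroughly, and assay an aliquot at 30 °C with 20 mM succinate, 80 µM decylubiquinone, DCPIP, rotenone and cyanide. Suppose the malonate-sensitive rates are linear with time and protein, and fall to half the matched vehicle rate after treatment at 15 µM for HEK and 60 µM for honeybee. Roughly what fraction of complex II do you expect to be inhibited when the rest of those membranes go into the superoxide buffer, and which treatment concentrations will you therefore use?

The two preparations need a fourfold different treatment concentration, but what travels into the superoxide buffer is washed membrane carrying a covalent modification. Differences in reactivity, access or consumption of inhibitor by other proteins could all explain the higher honeybee dose. None of them matters after washing, provided the remaining activity reports the remaining unmodified enzyme.

With a reversible competitor, moving from 20 mM succinate to another buffer could change the inhibition considerably. Here succinate cannot displace the adduct, and thorough washing should leave too little free inhibitor to continue reacting. Each modified enzyme is off, and the others should behave like those in the vehicle sample.

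Decylubiquinone at 80 µM might be nearer saturation in one species than in the other, but that would scale treated and vehicle rates equally and cancel in their ratio. A limiting DCPIP step could hide some enzyme loss, although proportionality to protein argues against that. Malonate sensitivity removes unrelated dye reduction, and freeze-thawing makes succinate transport an unlikely bottleneck.

Bound oxaloacetate deserves a little more thought, because it could shield some sites during treatment and later leave, revealing active enzyme. However, its release in 20 mM succinate at 30 °C should make the rates accelerate, and yours are linear. There is little reason to expect a large pool to stay silent in that assay and then wake up in another succinate buffer.

Leaving out the acceptors and respiratory inhibitors will change electron flow and the reduction state of the surviving enzyme. Superoxide production therefore need not fall by half, and it may respond differently in the two species. That would be a result of your experiment, with the fraction of blocked sites still the same.

I would expect about half of complex II to remain inhibited in both preparations, and would use 15 µM for HEK and 60 µM for honeybee. I am quite confident of that for these same washed membranes. For later batches, keep the protein concentration and treatment conditions fixed, especially exposure time, because covalent inhibition accumulates as the incubation proceeds.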